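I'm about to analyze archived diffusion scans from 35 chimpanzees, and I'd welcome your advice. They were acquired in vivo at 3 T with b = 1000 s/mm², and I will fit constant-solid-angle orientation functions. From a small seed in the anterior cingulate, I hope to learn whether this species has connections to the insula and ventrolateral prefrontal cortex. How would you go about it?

First see whether ordinary tracking shows both routes reliably, and keep it if so. In humans, this model often misses them because anterior–posterior orientations dominate deep frontal white matter, so a blank result would not establish absence.

If they are missing, try aligning the animals, dividing each amplitude in that region by its across-animal standard deviation for that voxel and direction, and retracking. This is untested in chimpanzees, so compare it with simple flattening, including a lateral target that macaque tracers show is weakly connected. Adopt it if it favors your two routes more selectively, and report both trackings.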